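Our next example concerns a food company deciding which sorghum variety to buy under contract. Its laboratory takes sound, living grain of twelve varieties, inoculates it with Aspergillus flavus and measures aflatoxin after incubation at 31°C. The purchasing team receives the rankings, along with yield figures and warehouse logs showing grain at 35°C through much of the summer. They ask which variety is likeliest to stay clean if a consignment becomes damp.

A storage pathologist would go straight to the four degrees between the incubator and the warehouse. You might think 31°C is the toughest test, since it favours toxin production. But two organisms are alive in that flask, and heat may hinder the seed more than the mould. In maize, resistance seen at 31°C can disappear at 35°C, with aflatoxin still plentiful. The evidence comes from very few maize types, so for sorghum you have to find out directly.

Incubate the shortlisted varieties at both temperatures together, including resistant and susceptible checks. Match moisture, isolate and duration, and do two runs of at least three replicates. Analyse log toxin for variety, temperature and their interaction. Then recommend the variety whose highest mean is the smallest.

Put killed grain in both incubators too. If heat raises toxin only in living grain, suspect failing defences. If even dead grain stays clean, suspect that the fungus was suppressed. And should your checks separate at 31°C but converge at 35°C, keep that run, because it may show exactly what the company needs to know.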